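A head jerk of over half a millimetre can get a frame deleted from a functional brain scan. I read that averaging motion over the surviving frames then flatters the data, because the worst movements are gone and the loss goes uncounted. Survivors cannot vouch for what was selectively removed.

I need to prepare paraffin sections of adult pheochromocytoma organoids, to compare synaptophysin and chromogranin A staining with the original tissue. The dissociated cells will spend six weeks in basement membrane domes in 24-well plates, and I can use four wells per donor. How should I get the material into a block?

A block, too, holds only what survives collection, and misrepresents the culture if position goes with cell behaviour. Embedding just the dome would give me my retained frames, with the floor and medium deleted. I could end up describing organoids that I had never sectioned.

These organoids can develop outside the matrix from around the second week's end, while the interior forms a network that contracts into a dense cluster. It expresses similar markers, so staining would not reliably warn me. I will map whole wells weekly and feed by hand, checking for loose organoids. For embedding, I will collect the medium and floor rinse before dissolving the dome, give dense clusters a separate block, and rescan for anything left.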